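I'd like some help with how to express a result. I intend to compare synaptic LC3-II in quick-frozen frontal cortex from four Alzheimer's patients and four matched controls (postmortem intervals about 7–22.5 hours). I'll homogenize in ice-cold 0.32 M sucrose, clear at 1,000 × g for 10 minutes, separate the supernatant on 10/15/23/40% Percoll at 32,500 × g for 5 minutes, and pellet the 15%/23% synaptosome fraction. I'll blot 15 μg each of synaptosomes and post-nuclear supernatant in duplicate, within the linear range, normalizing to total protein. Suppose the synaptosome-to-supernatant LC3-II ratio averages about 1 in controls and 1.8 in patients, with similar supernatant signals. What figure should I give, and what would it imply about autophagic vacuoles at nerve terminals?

I start with the arithmetic: 1.8 divided by 1 is a 1.8-fold higher ratio. Since the supernatant signals are similar, the difference comes from the synaptosome fraction. Equal protein loading makes this a relative concentration, so it doesn't tell me what share of the tissue's LC3-II is synaptic.

My main question is what else lands at that interface. Freezing ruptures some terminals, and endosomes, mitochondria and free autophagic vacuoles can accompany synaptosomes. Still, quick-frozen cortex yields usable synaptosomes, and the gradient removes much of the myelin and free mitochondria. Contamination shared by both groups would tend to dilute a difference. To create this one, patient-specific material would have to supply nearly half the patients' signal. Vacuole-rich dystrophic neurites could contribute, though many are themselves swollen axons or terminals. I'd expect some admixture without assuming it dominates, and would compare synaptophysin enrichment and endosomal and lysosomal markers between groups.

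Next I wonder whether the handling changes LC3-II. Cold isotonic sucrose and Percoll contain nothing to strip a lipid-anchored protein from membranes. Residual Percoll can loosen pellets and disturb protein assays, but washing and total-protein normalization on the blot cover that. Postmortem degradation could alter LC3-II, yet it would have to act differently in patients and selectively in their synaptosomes. With comparable intervals and similar supernatant signals, I think that is unlikely to explain an 80% rise.

I would report that relative LC3-II enrichment in the synaptosome fraction was about 1.8-fold that of controls, or 80% higher, showing all eight individual ratios and a confidence interval. That supports accumulation of autophagic vacuole membrane in the synapse-enriched fraction, consistent with more vacuoles at nerve terminals in Alzheimer's disease. It wouldn't mean 80% more vacuoles per terminal or distinguish increased formation from impaired clearance, and placing them definitively inside terminals would take microscopy.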